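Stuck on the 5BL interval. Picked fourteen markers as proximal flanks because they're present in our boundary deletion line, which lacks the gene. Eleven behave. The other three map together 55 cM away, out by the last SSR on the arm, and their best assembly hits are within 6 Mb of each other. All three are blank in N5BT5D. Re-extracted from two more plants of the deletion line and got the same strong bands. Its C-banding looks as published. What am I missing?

Your deletion is probably not a simple terminal one. If it is interstitial, or a piece of distal 5BL was reattached or translocated elsewhere, the line would retain very distal markers while lacking the gene, and a small retained piece could leave C-banding unchanged. Sister plants would carry it too. The map and assembly agree that those three are distal, and N5BT5D puts the bands on 5B, so the weak link is assuming that present means proximal.

The other reasonable possibility is that the primers also amplify a duplicated block in the retained part of 5B. To distinguish these, run all fourteen on two or three independent lines with smaller 5BL deletions, alongside Chinese Spring and N5BT5D. Choose breakpoints short of the three's assembly position, including one just beyond your boundary. Anything truly proximal must be present in all of them, so blanks point to a retained fragment in your line. Bands for the three suggest a second copy, in which case sequence the products and redesign the primers. Larger deletions can't settle it, because a locus between their breakpoints and yours would also be blank.

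Then test your line with 5B-specific markers every 10 to 20 Mb from the eleven to the telomere, more densely near the end. Expect a missing block followed by a return of signal. Low-coverage sequencing against a Chinese Spring control would also show both edges.

Meanwhile, drop the three as proximal flanks, and keep the eleven if the smaller deletions retain them. The gene should still lie in missing DNA, but the fragment may stop short of the telomere, so check that the gene maps proximal to the three before using them as a distal boundary.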